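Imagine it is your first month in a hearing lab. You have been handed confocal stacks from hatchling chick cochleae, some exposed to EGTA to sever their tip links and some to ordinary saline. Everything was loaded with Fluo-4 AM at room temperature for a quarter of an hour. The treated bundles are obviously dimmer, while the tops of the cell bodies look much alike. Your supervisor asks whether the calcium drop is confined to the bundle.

Before you answer, turn those stacks sideways. See the bright specks under the cuticular plate? They appear to be dye caught in mitochondria and vesicles, which gentle loading reduces but doesn't prevent. They keep shining after transduction stops, so matching cell tops tell you little about the cytosol. We infer trapping from that appearance and behavior, so check it yourself by tracing intensity down several treated and control cells.

Now box the bottom half of each soma, stopping just inside the basal pole. If specks reach that far, move the top edge down in both groups. Use unsaturated images, skip extruding cells and splayed bundles, and divide mean intensity by the saline mean.

Down there, expect to lose about half the fluorescence. The likely explanation is that the cell hyperpolarizes and its voltage-gated calcium channels close. Had you used a box in which trapped dye supplied half the control signal, you would have read 0.5 + 0.5 × 0.5, or three quarters of control. With an apical box, you might have missed the change entirely.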